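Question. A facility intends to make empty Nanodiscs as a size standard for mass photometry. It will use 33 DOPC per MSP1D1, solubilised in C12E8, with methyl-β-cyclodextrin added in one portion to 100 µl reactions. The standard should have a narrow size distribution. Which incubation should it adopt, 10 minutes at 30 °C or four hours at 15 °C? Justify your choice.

Model answer. Both schedules remove detergent in one swift step, but they differ in how mobile the components are at that moment. Self-assembly tends to be untidy when its driving change is faster than the parts can respond, and a longer wait need not undo the result.

The likely mismatch here is between capture by cyclodextrin and exchange of lipid. Cool assembly gives fewer well-formed discs and a broader, earlier-eluting population, so the 15 °C schedule risks making a poor standard.

The facility should adopt 30 °C. That DOPC is above its phase transition in both schedules earns no credit, because it does not ensure good assembly with cyclodextrin. Each reaction should be prewarmed for 5 minutes, mixed with one mole of cyclodextrin per mole of detergent, and incubated for 10 minutes, by which time yield has plateaued. Chilling comes next, for centrifugation and size exclusion.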